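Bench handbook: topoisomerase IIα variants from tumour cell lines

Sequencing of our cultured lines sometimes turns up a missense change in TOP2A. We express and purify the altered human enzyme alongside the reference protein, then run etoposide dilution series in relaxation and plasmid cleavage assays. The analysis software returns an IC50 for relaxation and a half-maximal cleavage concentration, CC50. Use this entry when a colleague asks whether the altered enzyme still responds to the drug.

Most people first line up the two enzymes' IC50 and CC50 values and report "sensitive" if neither has risen. That can pass a resistant enzyme. A drug may still block catalysis while trapping few cleavage complexes, and a collapsed cleavage curve can reach its own halfway point at an even lower dose than normal. You need the amount of cleavage as well.

1. **Match the reactions and titrate to saturation.** Use equal enzyme and DNA concentrations and check activity without drug, because a poorly active batch also gives little cleavage.
2. **Measure product as a percentage of input DNA.** Linear plasmid reports double-stranded breaks and nicked plasmid reports single-stranded breaks. Turn off automatic normalisation, because setting every maximum to 100% erases the difference you are looking for.
3. **Fit the height along with the midpoint.** Use cleavage = baseline + A × c^h / (CC50^h + c^h), with drug concentration c, Hill slope h and net maximal cleavage A. Use each enzyme's own drug-free baseline, since background cutting can disguise a weak response.
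4. **Report A(variant)/A(wild type) with replicate uncertainty.** This is the comparison the midpoints leave out. If A is small, distrust CC50, whose error may exceed the estimate.
5. **Classify using both properties.** Sensitivity requires preserved plateau and potency. A markedly lower plateau or higher CC50 supports biochemical resistance. Treat a plateau loss of about fivefold as a rough guide and call smaller losses partial, because no cutoff is validated.
6. **Leave incomplete records undetermined.** Normal midpoints alone show only retained potency, so retrieve the gels before answering.
7. **Check in otherwise identical cells where possible.** Sensitive topoisomerase IIβ could mask resistance. The ambiguity of CC50 is mathematical, but the supporting evidence comes from a few bacterial enzymes and does not show how often human variants behave this way.

The cleavage criterion does not apply to purely catalytic inhibitors.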